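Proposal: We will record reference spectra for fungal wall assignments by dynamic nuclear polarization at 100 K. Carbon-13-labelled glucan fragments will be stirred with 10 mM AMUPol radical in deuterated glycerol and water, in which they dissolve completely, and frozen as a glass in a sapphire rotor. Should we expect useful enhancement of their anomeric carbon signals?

Review: The proposal relies on stirring to bring a reagent to material of cell wall origin. That can fail when a target is buried in a compact solid, because the reagent stays outside and the interior barely responds. Intact mycelium can give no enhancement after any amount of mixing, probably for this reason, and calls for 10–15 minutes of grinding in the radical solution.

Such a failure requires an interior from which the radical can be excluded. These fragments dissolve completely, so sugar and radical will share one solution before freezing, with no wall between them.

I would expect useful enhancement, although its size will depend on the instrument. Stir and freeze as proposed, measure the usual microwave on/off ratio on the anomeric peaks, and set the number of scans accordingly.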